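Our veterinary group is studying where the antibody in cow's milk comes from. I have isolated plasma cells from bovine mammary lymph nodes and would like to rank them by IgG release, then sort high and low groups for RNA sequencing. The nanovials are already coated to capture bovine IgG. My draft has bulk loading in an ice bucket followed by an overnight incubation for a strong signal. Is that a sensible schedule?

Make two changes. First, premix the cold cells with unconjugated anti-bovine IgG, around 25 µg/mL, and then load. Chilled plasma cells still shed some antibody, which could push silent neighbors into your secreting groups unless it is caught in solution. Rinse this reagent out before warming so that it cannot steal genuine signal.

Second, replace the overnight step with roughly 30 minutes at 37 °C, since saturation would blur your ranking. These settings are provisional for cattle, so check background with and without the reagent, and try a short time course.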